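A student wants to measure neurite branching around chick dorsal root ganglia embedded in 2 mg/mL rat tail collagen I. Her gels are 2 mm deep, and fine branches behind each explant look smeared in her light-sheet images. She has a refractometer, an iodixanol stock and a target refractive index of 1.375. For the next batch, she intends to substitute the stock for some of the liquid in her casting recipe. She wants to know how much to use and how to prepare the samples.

She should let the collagen gel around the explants first and diffuse the iodixanol in afterward.

**Question 1. How much iodixanol does she need, and why must it stay out of the casting recipe?**

The index is approximately 1.335 + 0.0016 × percent iodixanol, so she needs (1.375 − 1.335) / 0.0016 = 25% w/v. Unmodified collagen solidifies through fibril formation, which even 3% iodixanol can suppress. Her substitution would probably leave the ganglia lying in fluid. The protein keeps its triple helix and can gel again after dialysis, but removing the iodixanol also removes the optical benefit.

**Question 2. What should she do at the bench?**

She neutralizes the collagen on ice at normal 1x salt, adds ganglia in iodixanol-free medium and casts as thinly as they allow. She incubates at 37°C for 30–60 minutes, until the gel is turbid and withstands tilting. Next she adds isotonic medium containing 25% iodixanol, changing it two or three times to offset dilution by the gel's water. Diffusion time scales with thickness squared, so she allows roughly four hours for 2 mm, or one for 1 mm. She fine-tunes the concentration using refractometry and the clarity of deep branches, then fills the microscope chamber with that medium to prevent washout.

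**Question 3. What remains uncertain, and how can she check it?**

Evidence for the inhibition is limited and concerns bovine collagen. Rat tail material is untested, as is the effect of soaking formed fibrils. She should make three samples without tissue: one plain, one soaked after gelation and one with iodixanol from the start. Tilting or rheometry should decide the outcome, since a matched gel can be clear yet solid. Failure of only the third points to iodixanol. Finally, she confirms that soaked gels survive the entire acquisition and support viable explants with normal outgrowth.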